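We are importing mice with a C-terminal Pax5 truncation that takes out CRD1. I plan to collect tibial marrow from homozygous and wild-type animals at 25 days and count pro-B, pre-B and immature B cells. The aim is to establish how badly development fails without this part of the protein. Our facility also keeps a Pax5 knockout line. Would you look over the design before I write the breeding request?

Put the knockout line on your request. Deletions removing CRD1 leave homozygous pro-B cells with two to three times the normal Pax5. Over a null, protein is closer to normal and development is more impaired, so your design may underestimate the region's role.

Mate Δ/+ with +/− for Δ/−, +/− and +/+ pups, and intercross Δ/+ for Δ/Δ. Count all four together, identifying pro-B cells without CD19, which severe mutants mostly lack. Stain stage-matched cells with an antibody to residues 154–284, subtract the background of non-expressing cells, and normalise to +/+.

Why the protein rises is unsettled. Pax5 may lose the ability to repress its own gene, but that is not established. The milder homozygous defect is probably due to extra weakened protein partly compensating. One copy might also provide too little when Pax5 first comes on, which the +/− control cannot exclude.

The plan is the same whichever explanation holds, because the dose differs regardless. Report both doses with their protein levels, rely on what they agree on, and describe differences as dose-dependent.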